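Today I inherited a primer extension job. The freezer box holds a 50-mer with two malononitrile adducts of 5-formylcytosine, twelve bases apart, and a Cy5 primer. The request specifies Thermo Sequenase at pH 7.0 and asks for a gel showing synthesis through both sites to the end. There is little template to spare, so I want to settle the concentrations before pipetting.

I will cut dATP to 37.5 µM and raise dGTP to 150 µM, leaving the other two at 75 µM. Treating these adducts as T and adding dATP would backfire. A and G compete for each site at this pH, and it is A incorporation that makes the polymerase pause. My strands face that risk twice, so I want G to win.

After two hours at 60 °C, I will compare short products with complete ones. Some stalling is likely. If it dominates, I will shift further towards dGTP, backing off if scarce dATP creates stops elsewhere.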